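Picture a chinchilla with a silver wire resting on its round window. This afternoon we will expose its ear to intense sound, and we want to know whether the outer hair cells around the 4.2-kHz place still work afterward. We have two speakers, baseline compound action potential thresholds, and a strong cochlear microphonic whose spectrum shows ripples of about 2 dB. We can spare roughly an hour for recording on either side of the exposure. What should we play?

A single tone draws current from too much of the cochlea. So we record a probe tone alone, then add a suppressor that saturates hair cells near its own place. Subtract the complex amplitudes at the probe frequency: residual = CM(probe) − CM(probe + suppressor).

You will want to put both tones near 4.2 kHz. But phase turns rapidly at the probe's peak, and neighboring currents mostly cancel. Expect a residual about 18 dB below the probe-alone response. Those ripples promise nothing better, since a component that small can produce them.

Instead, leave the suppressor at 4.2 kHz and drop the probe to 2 kHz. At the suppressor's place, the probe now drives cells nearly in step, and the residual is only about 8 dB down. Which place are we testing? We are testing 4.2 kHz, although we read the signal at 2.

Start with the probe at 30 dB SPL and the suppressor at 55, from separate speakers. Modeling suggests that louder suppressors can hide lost amplification.

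Now consider our hour. Matching the probe-alone signal-to-noise ratio for a residual D dB down takes 2 × 10^(D/10) times the averages per condition, given independent noise. That means 13 times with our spacing and 125 with close tones. Pay the higher price only if you need the probe's own peak, with the suppressor 40 Hz below it, and pilot several neighboring frequencies first.

Record twice and take half the difference as noise. Require baselines 6 dB above that, with repeats within about 5 dB. Sweep at a fixed ratio before and after exposure, plotting changes against suppressor frequency. The dip should align across ratios and with the threshold shifts. Expect roughly 15 dB for a 35-dB notch. For probes below about 2 kHz, steep phase slopes suggest neural contamination.

The wider spacing mainly buys signal size, as either spacing detects damage. These figures rest on limited evidence, so check them against your baseline.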